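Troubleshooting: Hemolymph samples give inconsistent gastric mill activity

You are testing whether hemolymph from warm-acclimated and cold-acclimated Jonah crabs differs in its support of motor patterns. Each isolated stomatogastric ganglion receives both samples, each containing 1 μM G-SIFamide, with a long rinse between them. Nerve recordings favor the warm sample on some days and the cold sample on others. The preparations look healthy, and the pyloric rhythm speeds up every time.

Likely cause: Sort the recordings by application order. If the earlier sample usually wins, suspect desensitization. A single treatment with G-SIFamide in hemolymph, or with 10 μM in saline, suppresses later gastric mill activation for hours. Pyloric acceleration survives, so it cannot certify recovery. Longer rinses are unlikely to help, and balancing the order only shrinks any true difference.

Remedy: Keep only the first hemolymph-plus-peptide application from existing recordings. Assign each new ganglion at random to one acclimation group. Apply its hemolymph alone for 15 minutes, then the same hemolymph with freshly added 1 μM peptide for 15 minutes.

Skip the first minute and label four 200-second segments rhythmic, irregular, or nonrhythmic. Recognize the rhythm by inferior cardiac bursts of at least one second, with pyloric interruptions and coordinated gastric neuron firing. Lateral and dorsal gastric bursts need not alternate. Compare groups using one rhythmic fraction per ganglion.

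Whether donor temperature alters the desensitization is unknown. To check, wash, repeat the identical treatment, and compare gastric mill responses, leaving that repeat out of the group comparison.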